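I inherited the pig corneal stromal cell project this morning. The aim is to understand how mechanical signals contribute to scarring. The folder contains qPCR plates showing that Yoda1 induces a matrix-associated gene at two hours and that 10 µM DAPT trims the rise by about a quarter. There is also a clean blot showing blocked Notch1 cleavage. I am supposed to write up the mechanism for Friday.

A quarter bothers me. In endothelial cells, that much DAPT can take around 30% off the calcium response to Yoda1, and a weaker trigger could explain my whole effect. The blot would look clean either way. Evidence for the calcium effect is sparse, so I need to test these stromal cells directly.

I'll load 2 µM fura-2-AM for an hour, wash for 30 minutes and record a minute of baseline before Yoda1, copying the original dosing schedule. I'll integrate the 340/380 rise over a fixed window including the plateau and subtract matching wells without agonist. My loss is 1 − (inhibitor area / vehicle area). I can't just deduct that from the quarter, since expression may be nonlinear in calcium.

What I most need is a block that leaves entry alone. I'll try inhibiting ADAM10 with 5 µM GI254023X, checking calcium, cleavage and RNA. If induction falls with calcium intact, NOTCH1 knockdown comes next, with the same checks.

For Friday, I can say that DAPT modestly reduces induction and that reduced calcium entry could explain it.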